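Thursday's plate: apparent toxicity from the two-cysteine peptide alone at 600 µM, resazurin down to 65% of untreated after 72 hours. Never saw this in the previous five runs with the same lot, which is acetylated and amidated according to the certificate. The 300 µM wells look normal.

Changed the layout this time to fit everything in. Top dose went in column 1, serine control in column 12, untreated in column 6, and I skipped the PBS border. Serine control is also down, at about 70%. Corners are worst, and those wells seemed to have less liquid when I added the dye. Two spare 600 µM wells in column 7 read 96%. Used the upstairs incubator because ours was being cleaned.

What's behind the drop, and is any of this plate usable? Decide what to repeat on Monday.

The drop is almost certainly edge evaporation, from losing the PBS border and perhaps a drier incubator upstairs. The serine control fell too, the corners were worst, and the same 600 µM dose read 96% in column 7.

Exclude the whole perimeter, and don't try to correct it mathematically. Interior wells with normal volumes are usable against interior untreated wells, although two wells at 600 µM are only supporting evidence.

On Monday, repeat untreated, 300 µM, 600 µM and the 600 µM serine control with the same lot, six wells each, scattered across the inner 60, plus cell-free blanks. Fill the border with 200 µL PBS per well and use your usual incubator, checking that its water tray was refilled after cleaning.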